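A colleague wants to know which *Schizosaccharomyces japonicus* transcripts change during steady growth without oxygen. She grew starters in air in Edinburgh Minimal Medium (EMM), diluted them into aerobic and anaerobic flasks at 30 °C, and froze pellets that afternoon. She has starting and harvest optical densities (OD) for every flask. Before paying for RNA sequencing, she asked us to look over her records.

These records cannot show that the anaerobic cells were growing steadily. Sterols and unsaturated fatty acids made in air support a few divisions, so she might be sequencing cells that were about to stall.

The species does grow anaerobically without added sterols, and can roughly match its aerobic rate in EMM at 37 °C. However, laboratories disagree about EMM, and temperature has not been shown to explain why. She should test it in her own chamber at 30 °C before collecting new pellets.

1. Prepare EMM and yeast extract with supplements (YES), and grow an aerobic overnight culture in each at 30 °C.
2. Inside the chamber, pass each into the same medium, purged of oxygen, and grow it to the end of exponential phase. This dilutes the inherited lipids and is her most important omission.
3. Inoculate test flasks from those precultures, with aerobic counterparts. Anaerobic YES is the positive control. Include anaerobic *S. pombe*, whose sustained growth would suggest oxygen contamination.
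4. Record lag and plateau, and fit ln(OD) against time in exponential phase. The slope μ gives the doubling time, ln(2)/μ. Count cells too, because anoxia changes their dimensions.
5. If aerobic EMM and anaerobic YES support growth but anaerobic EMM does not, move both arms of the experiment to YES or to a defined alternative. That alternative is yeast nitrogen base without amino acids, plus 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine. Keep the supplements even for prototrophs. Neither medium needs ergosterol or Tween 80.
6. Using pilot values from the final medium, harvest at lag + ln(target OD/starting OD)/μ, choosing a target within exponential phase.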